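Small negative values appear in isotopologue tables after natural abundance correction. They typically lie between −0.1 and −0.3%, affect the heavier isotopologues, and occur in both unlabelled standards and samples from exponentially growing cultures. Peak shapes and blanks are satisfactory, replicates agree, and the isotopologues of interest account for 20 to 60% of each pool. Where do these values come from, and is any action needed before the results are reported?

These are normal residuals of the correction, and at this size they do not affect your conclusions. The calculation subtracts the expected natural isotope contribution, so when an isotopologue is truly near zero, any slight undermeasurement gives a negative result. Noise scatters values either side of zero, while consistently negative values usually reflect slight under-recovery of weak peaks through thresholding or baseline subtraction. Their presence in unlabelled standards confirms an analytical origin, and 0.3 percentage points is negligible beside fractions of 20 to 60%.

No reruns are needed. For reporting:

1. Apply one rule throughout. I would use the non-negative fitting available in tools such as IsoCor, or set negatives to zero and renormalise to 100%. Leaving them unchanged is also acceptable, and avoids a slight upward bias when averaging values near zero.
2. State the software, tracer purity and treatment of negatives in the methods, and retain the unadjusted data.
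3. Use the unlabelled standards to set a reporting threshold, such as the absolute mean residual plus three standard deviations, and avoid interpreting positive values below it.

The correction would only need revisiting if future negatives reached about 1 to 2% or grew with signal intensity. In that case, check the integration, detector saturation and the formula used, including any derivatisation atoms.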